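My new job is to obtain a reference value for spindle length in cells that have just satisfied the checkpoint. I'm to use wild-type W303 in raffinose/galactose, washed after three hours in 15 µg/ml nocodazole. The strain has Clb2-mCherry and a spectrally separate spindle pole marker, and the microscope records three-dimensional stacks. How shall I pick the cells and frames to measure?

Tilted spindles would look short in a single plane, but stacks give me the true distance between poles.

I'm tempted simply to measure when Clb2 starts dropping. Yet that treats permission to continue as proof that assembly is complete. An inhibitor produced by unfinished parts gets scarcer as they are finished, and may lose control early. That probably happens to the restraint on APC/C during reattachment, so my reference would include spindles still missing a kinetochore. I can't predict how their lengths would differ, but I'd be certifying them as fully attached.

Nor would they be rare. With this washout, around 60% of cells that fully degrade Clb2 start with Mad2 still localized, so the decline can't stand for satisfaction. I'll add Mad2-GFP, film from G1, and put the localization cutoff at 1.1 times the highest G1 index. Then I'll measure spindles at degradation onset, admitting to the reference set only cells below the cutoff in that frame.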